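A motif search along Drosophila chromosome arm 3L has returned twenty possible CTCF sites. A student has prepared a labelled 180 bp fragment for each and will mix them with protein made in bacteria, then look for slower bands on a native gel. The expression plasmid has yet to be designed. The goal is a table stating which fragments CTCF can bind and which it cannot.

The design follows from how a band arises.

1. A shift appears when enough probe is bound and remains bound during electrophoresis. For simple binding with protein in excess, the bound fraction is approximately P/(P + Kd), where P is the available active protein concentration and Kd is the dissociation constant.

2. Both quantities depend on the construct. Trimming CTCF to its eleven zinc fingers might raise Kd by removing helpful residues, or lower P through poor folding. Which explanation applies is unknown, but the fly fingers can miss sites that the whole protein shifts.

3. An unshifted probe with the fingers therefore has two possible meanings: CTCF cannot bind it, or the fragment is inadequate. A positive control cannot distinguish these, because the fragment still binds some sites. No general miss rate is available to correct the table.

4. It follows that the screen needs full-length CTCF. Express the complete coding sequence as a GST fusion in E. coli, which yields sufficient active material. Verify that the roughly 120 kDa product is intact, and lower the induction temperature if it breaks down.

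5. Binding needs folded fingers and suppression of nonspecific contacts. Combine probe and 0.2 µg fusion for 15 minutes at room temperature in PBS (pH 7.4) with 1 mM zinc chloride, 5 mM magnesium chloride, 1 mM DTT, 10% glycerol, 0.1% NP-40 and 200 ng/µl poly(dI-dC).

6. The complexes are large, so use 3.5% native polyacrylamide in TAE, at 12 V/cm and 4°C for three hours.

7. The tag or general stickiness could mislead, so add GST-only and unrelated-probe lanes. Mutate the motif in doubtful cases.

8. Since the bound fraction depends on P, enter a negative only after a full-length concentration series shifts a known site but never the candidate.

The resulting table describes binding in vitro. Occupancy in cells requires its own measurement.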